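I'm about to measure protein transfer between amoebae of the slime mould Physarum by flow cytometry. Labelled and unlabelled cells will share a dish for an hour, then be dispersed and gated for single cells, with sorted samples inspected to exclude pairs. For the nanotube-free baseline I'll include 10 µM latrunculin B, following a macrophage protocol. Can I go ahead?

Stuck-together pairs would be most people's concern, but your gating and inspection address those.

I'd hesitate because the baseline comes from distant cells and nothing in your readout shows that the connections have gone. Disabling one part of the cytoskeleton removes a structure only if nothing else can sustain it.

In Dictyostelium, this very treatment gives about 25 times as many nanotubes, perhaps sustained by microtubules. Whether Physarum behaves similarly is an open question. If it does, you could subtract an enhanced signal and conclude that no transfer occurs.

Look before you run the cytometer. The treatment that clears Dictyostelium of detectable tubes, even alongside latrunculin B, is 50 µM cytochalasin D, so test that too. Image live cells after 20–60 minutes in vehicle, each drug and both, with equal DMSO and no washout. Choose as your baseline a condition with essentially no tubes in about 1,000 cells, provided that you can see tubes in another. If none qualifies, vary the dose or timing first.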